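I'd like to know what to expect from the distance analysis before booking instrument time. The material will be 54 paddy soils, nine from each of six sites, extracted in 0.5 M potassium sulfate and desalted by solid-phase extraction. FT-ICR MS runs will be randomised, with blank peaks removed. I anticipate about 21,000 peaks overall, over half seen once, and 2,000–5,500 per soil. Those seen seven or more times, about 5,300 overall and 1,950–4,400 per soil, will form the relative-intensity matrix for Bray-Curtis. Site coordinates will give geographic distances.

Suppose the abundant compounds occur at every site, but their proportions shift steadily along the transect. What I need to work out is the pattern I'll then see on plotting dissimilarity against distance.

The occurrence filter removes about three quarters of the distinct peaks, so could it distort the distances? The loss per soil is much smaller: comparing the ends of the ranges, each keeps roughly 80–98% of its peaks. Sporadic peaks also tend to lie near the detection limit, so their share of total intensity should be smaller still. Bray-Curtis on relative intensities is dominated by the abundant compounds, which are retained and which carry the gradient. The filter will not change the pattern.

Bray-Curtis responds to proportions even when the compound lists are identical, so a steady shift makes distant soils more different than neighbouring ones. Six sites give up to 15 between-site distances, each with 81 sample pairs, plus the within-site pairs at zero.

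I should see dissimilarity rise with distance, in vertical bands of points. It will start above zero because of plot-to-plot and analytical variation, climb roughly linearly or flatten a little, and stay well below one because the major compounds are shared. This is a distance-decay pattern.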